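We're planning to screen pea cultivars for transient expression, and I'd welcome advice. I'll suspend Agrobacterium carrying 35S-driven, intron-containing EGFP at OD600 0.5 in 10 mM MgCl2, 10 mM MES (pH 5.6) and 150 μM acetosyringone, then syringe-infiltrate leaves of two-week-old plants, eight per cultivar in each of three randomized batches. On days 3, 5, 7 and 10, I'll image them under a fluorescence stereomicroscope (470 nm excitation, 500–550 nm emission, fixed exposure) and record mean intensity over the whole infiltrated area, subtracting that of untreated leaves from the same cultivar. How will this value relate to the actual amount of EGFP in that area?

Let's follow the signal from the syringe to the camera. The intron means EGFP should come only from plant cells. However, pressing a syringe against a waxy pea leaf injures it, and we then fill it with bacteria. Wounded and defending tissue accumulates phenolic compounds that emit green light under blue excitation, right in our 500–550 nm window.

Next, the light has to enter and leave the leaf. Chlorophyll and carotenoids absorb the excitation, so we undercount deeper EGFP. That is probably a modest bias between healthy cultivars, but yellowing by days 7 to 10 can brighten a patch without adding any protein.

Finally, we subtract an untreated leaf. This removes resting autofluorescence but leaves everything caused by infiltration. A small wound ring would matter little against strong, uniform expression, but expression in pea is often weak and patchy, and our average includes every injured spot. The background could equal or exceed the EGFP signal, and it will vary with each cultivar's ease of infiltration and defence response.

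Our value will therefore be attenuated EGFP plus injury fluorescence. It will probably overstate expression, can be positive with no EGFP, and could rank an easily damaged cultivar first. We should subtract leaves infiltrated with the same strain carrying a nonfluorescent construct, matched by cultivar and day, and exclude syringe marks and necrotic tissue. We should then confirm the ranking by anti-GFP Western blot, or use intron-containing GUS if the background dominates.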